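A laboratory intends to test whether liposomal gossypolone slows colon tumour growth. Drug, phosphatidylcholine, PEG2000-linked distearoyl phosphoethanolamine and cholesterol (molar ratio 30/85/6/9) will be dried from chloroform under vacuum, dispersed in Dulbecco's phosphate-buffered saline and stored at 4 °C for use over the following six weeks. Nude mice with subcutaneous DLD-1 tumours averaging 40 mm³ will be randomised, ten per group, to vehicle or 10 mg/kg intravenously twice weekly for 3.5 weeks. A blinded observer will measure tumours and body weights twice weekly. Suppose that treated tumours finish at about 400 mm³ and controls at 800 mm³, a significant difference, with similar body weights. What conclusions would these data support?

Your tumours would have grown about tenfold on treatment and twentyfold on vehicle, so the question is whether anything besides the drug could produce that gap.

Six weeks of storage could let the liposomes aggregate or fuse, particularly with about 23 mol% drug in the mixture. However, nearly 5 mol% PEG-lipid provides a steric barrier, and refrigerated, unfrozen PEGylated liposomes commonly hold their size for weeks. More importantly, deterioration would most likely reduce tumour delivery and understate the benefit. It would be very unlikely to create one. Checking size and drug content at the first and last doses would document what you gave, but the conclusion does not depend on it.

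If your vehicle is PBS alone, the lipid is also a difference between the groups. It amounts to roughly 50 mg/kg per injection, an ordinary dose of well-tolerated lipids that is unlikely to halve tumour size. Similar body weights also argue against growth being slowed by general wasting.

These data would support the conclusion that liposomal gossypolone, at 10 mg/kg intravenously twice weekly, slows subcutaneous DLD-1 growth in nude mice. Final volume is about 50% lower, corresponding to a rough average doubling time of 7.4 days against 5.7, without toxicity apparent in body weight. The tumours still grow, so this is inhibition without regression. Claims of superiority over free drug, tumour targeting, organ safety or efficacy in other colon cancers would each need further experiments.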